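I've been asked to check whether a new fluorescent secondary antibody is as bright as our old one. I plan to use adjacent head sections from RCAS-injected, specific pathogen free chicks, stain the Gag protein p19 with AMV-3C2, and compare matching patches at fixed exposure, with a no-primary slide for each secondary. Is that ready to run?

I'm using a stock that may make the target itself, which misleads whenever signal is credited to a treatment. Certified chicks often express Gag from inherited proviruses, in clone-like patches that vary between flockmates. For an infection map, negative controls wouldn't rescue me, and I'd need a subgroup-specific envelope stain.

But the error depends on claiming where the protein came from, and I'm only comparing brightness. Some patches may well be endogenous. They still contain p19, bind the same primary, and offer both secondaries the same target.

So the plan is ready. I'll stain the paired sections together, subtract each no-primary background, and compare intensities patch by patch.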